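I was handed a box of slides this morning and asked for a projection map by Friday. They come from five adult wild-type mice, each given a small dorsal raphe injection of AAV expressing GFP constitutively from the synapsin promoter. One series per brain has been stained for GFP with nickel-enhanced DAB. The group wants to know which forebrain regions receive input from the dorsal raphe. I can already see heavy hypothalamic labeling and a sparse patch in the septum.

My first thought is whether that sparse patch needs its transmitter confirmed. That matters when a Cre-dependent virus is supposed to label only serotonin neurons, because expression without Cre can make other cells' axons pass for serotonergic ones.

But this vector is meant to label neurons of any type, and the question is about the nucleus as a whole. An axon from a glutamate or GABA neuron in the dorsal raphe belongs on my map as much as any other. There is no cell-type restriction to fail, so the GFP series will do.

I'll start by outlining the labeled cell bodies in each brain, since they define the source, and set aside injections that spread substantially into neighboring structures. Then I'll align the forebrain sections to the atlas and score fiber density by region. Winding, beaded axons will count as terminal fields, and straight, smooth ones as fibers of passage. I'll note how consistently each target appears across animals, septum included, and title the figure "Forebrain projections of the dorsal raphe."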